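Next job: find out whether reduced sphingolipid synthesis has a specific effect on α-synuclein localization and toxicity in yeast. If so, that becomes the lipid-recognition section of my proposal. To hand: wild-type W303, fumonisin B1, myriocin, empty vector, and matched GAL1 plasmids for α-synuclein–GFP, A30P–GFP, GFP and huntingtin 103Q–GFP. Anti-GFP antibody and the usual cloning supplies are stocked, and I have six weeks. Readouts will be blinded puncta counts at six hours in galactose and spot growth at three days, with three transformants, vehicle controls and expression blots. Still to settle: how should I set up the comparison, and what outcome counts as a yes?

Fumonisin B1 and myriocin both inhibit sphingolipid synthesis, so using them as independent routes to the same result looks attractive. But would that result be specific to α-synuclein? It binds the plasma membrane, whose organization and trafficking depend on sphingolipids. GFP is soluble, A30P binds membranes poorly, and 103Q aggregates in the cytosol. If the drugs disturbed any abundant membrane-targeted protein, all three controls could be spared and the effect would look specific. That may not happen, but this panel cannot exclude it.

I need a harmless protein with the same destination, and six weeks allows time to clone one. I will add the last nine residues of Ras2, its lipidation signal, to GFP's C terminus in the same vector, and confirm that it is peripheral, harmless and comparably expressed without drug. Every construct then gets vehicle and each inhibitor, titrated so that soluble GFP cells still grow well.

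I will judge six-hour puncta and three-day growth separately, each against that construct's own vehicle. A yes requires α-synuclein to change reproducibly more than anchored GFP and the other controls, and only that excess is a candidate for lipid recognition. If anchored GFP responds alike, I will report a general membrane effect.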